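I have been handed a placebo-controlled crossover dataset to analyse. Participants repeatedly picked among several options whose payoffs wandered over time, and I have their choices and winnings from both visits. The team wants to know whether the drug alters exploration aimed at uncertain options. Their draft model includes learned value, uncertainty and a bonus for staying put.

That staying bonus remembers only one trial. Older habits will pass for dislike of uncertainty, so a drug that loosens them could conceal a drop in exploration.

I'll substitute a fading record for every option, initially zero: H ← H + α(1[picked] − H). Choices will follow a softmax of β(μ + φU + ρH), using Kalman means μ. All four parameters need hierarchical drug shifts, since habit strength ρ and update rate α could each contaminate exploration φ. I'll also cross-validate two versions of U: Kalman uncertainty, and how many different alternatives were tried since the option was last picked. That tally may fit at least as well.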